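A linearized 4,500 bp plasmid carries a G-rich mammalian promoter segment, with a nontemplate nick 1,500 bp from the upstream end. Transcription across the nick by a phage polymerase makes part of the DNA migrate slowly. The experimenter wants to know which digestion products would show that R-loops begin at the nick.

Add RNase H and S1 together, and expect more breakage than with S1 alone. The nick frees the displaced strand to fold on itself, so RNA removal need not restore the duplex. Instead, it can bare h template nucleotides, roughly 100–200, beyond nick position n. S1 destroys that stretch, splitting length L into n and L − n − h. Fixed n gives a sharp 1,500 bp band, while variable h gives a smear around 2,800–2,900 bp. Evidence beyond one region is lacking, so check against unnicked and untranscribed controls.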